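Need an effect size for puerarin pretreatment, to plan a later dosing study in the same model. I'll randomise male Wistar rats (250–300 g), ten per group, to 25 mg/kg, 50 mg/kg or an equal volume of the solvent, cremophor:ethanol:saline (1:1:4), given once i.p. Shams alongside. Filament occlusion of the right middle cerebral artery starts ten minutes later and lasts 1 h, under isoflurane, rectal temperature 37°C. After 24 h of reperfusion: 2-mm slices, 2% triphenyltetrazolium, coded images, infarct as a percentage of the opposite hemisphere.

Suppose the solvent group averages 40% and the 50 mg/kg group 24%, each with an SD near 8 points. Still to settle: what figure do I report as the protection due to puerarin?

Cremophor and ethanol might shift infarct size, but both groups receive the same amount at the same time, so that shift is shared. Distorting the comparison would require a substantial interaction with puerarin, which nothing here suggests, and the solvent group is the right baseline for planning further doses in this formulation.

The difference is 40 minus 24, with a standard error of about 3.6 points and a standardised effect of about 2. I will report that 50 mg/kg puerarin reduced the infarct by 16 percentage points of the opposite hemisphere (95% confidence interval roughly 8.5 to 23.5), which is a 40% reduction relative to solvent.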